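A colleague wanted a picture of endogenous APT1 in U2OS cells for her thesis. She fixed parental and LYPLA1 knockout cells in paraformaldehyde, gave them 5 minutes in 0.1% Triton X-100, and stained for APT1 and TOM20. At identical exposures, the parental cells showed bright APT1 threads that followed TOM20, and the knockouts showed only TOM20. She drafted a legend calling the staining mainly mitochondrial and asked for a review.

Her procedure and legend are sound.

APT1 causes trouble when the endogenous protein shows on a blot but gives no specific staining, probably because its epitope is masked. In that case, Triton is replaced with denaturing antigen retrieval: 30 minutes in 5% SDS in Tris-EDTA at pH 9.0, followed by 5 minutes at 95°C. This can uncover a mainly mitochondrial signal.

Her threads, however, are already bright, and the knockout lacks them. The antibody is evidently reaching its target, so she should keep Triton. Hot SDS would needlessly risk detaching cells and extracting protein.

Nor should she adjust anything to match the familiar Golgi and plasma membrane pictures, since that pattern appears to come from a fluorescent protein tag.

She can now collect the final images, with single-stain controls for bleed-through. Laboratories have had mixed results with APT1 localization, so she should include the knockout in each repeat and check for enrichment in purified mitochondria before making a broader claim.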